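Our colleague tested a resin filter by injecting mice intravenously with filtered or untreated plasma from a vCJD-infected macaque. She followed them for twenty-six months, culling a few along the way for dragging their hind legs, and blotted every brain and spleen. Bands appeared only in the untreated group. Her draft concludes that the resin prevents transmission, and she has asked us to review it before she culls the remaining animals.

Counting positive brains and spleens is customary, but it can flatter a filter. Plasma especially can produce prion protein deposits found only by spinal cord immunohistochemistry, or transmissible illness with no detectable abnormal protein. She should immunostain cervical, thoracic and lumbar cord from all remaining mice, including healthy ones, alongside aged uninfected controls. Specific deposits count as infection, while unexplained leg dragging or brain lesions count as suspected disease. She should then recalculate efficacy, 1 − (filtered attack rate / untreated attack rate), with and without suspects. Otherwise negative mice lacking cord sections remain indeterminate.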